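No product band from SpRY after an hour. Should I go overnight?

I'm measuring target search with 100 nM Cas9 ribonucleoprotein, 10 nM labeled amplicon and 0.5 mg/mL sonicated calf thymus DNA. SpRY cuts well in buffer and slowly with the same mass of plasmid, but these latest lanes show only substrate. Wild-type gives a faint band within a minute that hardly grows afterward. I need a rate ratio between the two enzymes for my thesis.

Most people would extend the incubation, but lower the thymus DNA first. Sheared genomic DNA can inhibit far more than equal plasmid, leaving relaxed variants at baseline. Your faint wild-type band fits the same picture, since its yield can collapse while its fast rate changes little.

Check active fractions using equimolar enzyme and amplicon endpoints. Then give each competitor its own series of 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Keep the lowest doses, because even a little plasmid can slow relaxed variants roughly tenfold. Premix the DNAs, start with enzyme, and quench from seconds to two hours.

Fit cleaved over total amplicon to A(1 − exp(−kt)), or two such terms if both are well defined. Keep amplitudes free and skip endpoint normalization. Take your ratio where both enzymes give product, and state the amplitudes, competitor and dose alongside it. Today's blank lanes provide only a detection limit.

The cause isn't established, and thymus DNA may have its own potency. Try a second guide, and test for sequestration by gel shift with dead Cas9.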